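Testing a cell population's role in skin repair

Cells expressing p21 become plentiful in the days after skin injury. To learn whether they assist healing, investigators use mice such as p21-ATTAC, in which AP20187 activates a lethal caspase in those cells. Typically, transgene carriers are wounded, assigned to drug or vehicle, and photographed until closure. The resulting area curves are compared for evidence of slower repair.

Two conditions largely determine whether this comparison is informative. The first is transgene dosage. A single 2 mg/kg dose can slow closure in homozygotes yet leave heterozygotes unaffected, probably because killing is inadequate. Identify homozygous breeders with an assay for both inserted and empty alleles, and mate them to supply both treatment groups. A heterozygous null without demonstrated depletion calls for repeating the regimen in homozygotes.

The second is timing. Waiting until the cells are abundant misses their main contribution, which begins when stored mRNA is translated about 1.5–3 hours after injury. Dose shortly before wounding, include drug-treated wild types, and compare the fraction of initial area remaining on days 1–3. At 24 hours, count cells containing p21 protein in each skin layer, since dermal cells may disappear while keratinocytes remain.

These recommendations have a narrow evidence base, and reports from different groups disagree. Investigators should verify depletion in their own line and test timing with a separate day 3 cohort, particularly in aged skin or chronic wounds.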